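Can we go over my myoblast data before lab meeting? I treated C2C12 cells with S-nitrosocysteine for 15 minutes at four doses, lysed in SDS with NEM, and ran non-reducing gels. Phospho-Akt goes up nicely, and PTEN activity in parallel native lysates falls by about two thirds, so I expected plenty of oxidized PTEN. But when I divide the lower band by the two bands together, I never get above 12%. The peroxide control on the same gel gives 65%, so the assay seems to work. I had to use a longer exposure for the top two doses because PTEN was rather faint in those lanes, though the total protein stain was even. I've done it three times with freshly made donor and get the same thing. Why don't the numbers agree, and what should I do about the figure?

Your ratio probably misses most of the oxidized PTEN, and the faint lanes are the clue. CysNO can oxidize PTEN into a form that an antibody detects poorly, probably by masking the epitope, so it drops out of both bands. Your peroxide control only validates detection of the Cys71 to Cys124 disulfide. This may not apply to your antibody, so test it.

Before lab meeting, remove excess NEM from your existing lysates, including the untreated ones, and split each into vehicle, 20 mM ascorbate and 20 mM DTT. Incubate for 30 minutes at 25°C in the dark, then quench with non-reducing sample buffer containing 100 mM maleimide. Keep the stacking gel and image the whole membrane.

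If DTT restores the signal, the PTEN was there all along, with high molecular weight material in the vehicle lanes pointing to disulfide-linked complexes and its absence suggesting a masked epitope. Recovery with DTT alone supports a disulfide, provided your ascorbate works on a known nitrosothiol, while recovery with ascorbate suggests S-nitrosylation. If the signal stays low, try 100 mM DTT and an antibody to another region, then repeat the treatment with MG132 (nitrosylation can promote PTEN ubiquitination, though 15 minutes is quick). Blot the native lysates with DTT as well, since less PTEN would itself lower the activity.

Next, assay activity with and without a 10 mM DTT preincubation. Recovery would show reversible thiol oxidation. S-nitrosylated or glutathionylated PTEN can also be inhibited yet run with the upper band. To establish S-nitrosylation specifically, do a biotin switch with a no-ascorbate control, keeping samples dark and including EDTA and neocuproine.

For the figure, show all doses at one unsaturated exposure, with the longer exposure as a separate, labelled panel. Drop the ratio. Normalize the upper, reduced band to total protein stain, call that R, and plot percent loss of reduced PTEN, 100 × (1 − R_dose/R_untreated), beside activity and phospho-Akt. Show all three replicates. You can fairly say that CysNO lowers PTEN activity and the reduced band, and attribute that loss to reversible oxidation if the DTT lanes are level across doses.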